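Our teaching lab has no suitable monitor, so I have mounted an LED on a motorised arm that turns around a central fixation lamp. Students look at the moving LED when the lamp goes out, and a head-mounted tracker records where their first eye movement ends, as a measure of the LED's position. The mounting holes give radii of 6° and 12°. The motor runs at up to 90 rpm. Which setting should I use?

Most people would pick the fastest setting students can follow attentively, perhaps the full 90 rpm. Saccades undershoot long before attention fails, however, and would cover only about 60% of your outer radius.

Limit the LED's linear speed instead. About 20°/s keeps saccade amplitude near 85% of the radius R, so maximum rpm = 60 × 20/(2πR). Set about 32 rpm for the inner hole and 16 for the outer. This scaling is approximate, so compare amplitudes with the arm stopped and turning at both radii, counting short saccades too, and slow down if necessary.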